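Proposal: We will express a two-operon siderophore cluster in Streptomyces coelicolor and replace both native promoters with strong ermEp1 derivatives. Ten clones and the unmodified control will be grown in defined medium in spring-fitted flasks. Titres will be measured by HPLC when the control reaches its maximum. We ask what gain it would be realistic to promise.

Review: The control decides when all its rivals are measured. Where candidates have different optima, a condition borrowed from one leaves the others short of their potential, and can even invert their order. Plant biologists see this with wall-degrading enzymes: an acid-loving one that rapidly softens leaves in its preferred buffer does almost nothing in a shared neutral one.

Your borrowed condition is culture age. If the clones run later than the control, the measured gain will be too small, perhaps negative, and you may abandon a successful design.

There is reason to suspect that they will. With pamamycins in S. albus, ermEp1 derivatives, though nominally constitutive, can move first product from roughly 12 h to 24 h and lengthen production by days. That evidence is narrow and may not transfer to your cluster, so I would promise no figure yet.

Propose instead triplicate curves of product and dry biomass, sampled twice daily for four days or until they flatten, whichever is longer. These should reveal any lag and let you compare maxima. Add reporter fusions to separate promoter timing from strength, and include single replacements and a strong-plus-moderate pair to test balance between the operons.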